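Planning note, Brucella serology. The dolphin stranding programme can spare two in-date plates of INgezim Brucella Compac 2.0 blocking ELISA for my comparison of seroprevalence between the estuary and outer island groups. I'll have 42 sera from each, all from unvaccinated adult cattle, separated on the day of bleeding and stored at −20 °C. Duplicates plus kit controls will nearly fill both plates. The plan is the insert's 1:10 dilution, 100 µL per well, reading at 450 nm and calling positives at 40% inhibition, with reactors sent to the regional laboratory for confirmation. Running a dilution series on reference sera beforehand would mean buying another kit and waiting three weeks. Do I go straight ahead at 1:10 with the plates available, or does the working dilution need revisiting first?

Let's start with what the dilution does in a blocking ELISA. If we use serum too concentrated, nonspecific material can hinder the monoclonal antibody and make negatives look positive. If we dilute too far, weak antibodies fail to block it and we lose true positives. The insert's 1:10 and 40% cutoff were set together to balance those errors, so we need to ask whether our samples differ from those the kit was designed for.

The plates come from a dolphin programme, and with dolphin sera we might well question the dilution. But our animals are cattle, an intended species for this kit, and who bought the plates makes no difference. Could sample quality shift the balance? Decomposed or badly haemolysed material might, but our sera were separated on the day of bleeding and frozen at −20 °C, and the plates are in date. Vaccine antibodies and maternal antibodies could also mislead us, but these are unvaccinated adults.

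We could still meet cross-reactions, for example with Yersinia enterocolitica O:9. Diluting further would not reliably separate those from infection and would cost sensitivity, and reactors are already going for confirmation. Strong positives may also reach maximum inhibition at 1:10. That would matter if we were comparing antibody levels, but for prevalence each animal simply counts as positive or negative. A dilution series therefore has no specific problem to solve, and adopting another dilution would leave us without a validated cutoff.

Now we check the layout. Our 84 sera in duplicate take 168 of the 192 wells, leaving 12 per plate, enough for the kit controls. It is tempting to give each group its own plate, but any difference between plates could then look like a difference between locations. Mixing them costs nothing.

We can go straight ahead at 1:10 with the 40% cutoff, and I am highly confident that another kit and three weeks' wait are unnecessary. We should put 21 estuary and 21 island sera on each plate.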